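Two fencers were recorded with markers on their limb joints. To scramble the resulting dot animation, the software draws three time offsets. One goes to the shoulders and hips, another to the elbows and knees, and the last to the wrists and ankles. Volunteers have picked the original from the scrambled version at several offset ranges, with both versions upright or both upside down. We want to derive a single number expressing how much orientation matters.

The three joints of any limb receive different offsets here. To see why that matters, write a joint's displayed position as x(t + d), with d its offset. The forearm is then the vector

wrist(t + a) − elbow(t + b).

If a equaled b, as when entire limbs are shifted, this would be a real forearm seen at another moment. Such figures plausibly remain human-looking, and they yield little inversion cost. In the fencing animation, a and b differ, so the limb deforms and that concern does not apply. We can derive the usual threshold ratio.

Offsets between −kS/2 and +kS/2 spread segments of duration S over a window W = S + kS, giving k = (W − S)/S. Suppose accuracy is an increasing function F(gk), where g is sensitivity in a given orientation. At 75 percent correct, gk must take the same value in both orientations. Hence

g(upright)/g(inverted) = k(inverted)/k(upright).

Fit both thresholds from each volunteer's existing responses and report this ratio. A value of two means that inversion halves sensitivity.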